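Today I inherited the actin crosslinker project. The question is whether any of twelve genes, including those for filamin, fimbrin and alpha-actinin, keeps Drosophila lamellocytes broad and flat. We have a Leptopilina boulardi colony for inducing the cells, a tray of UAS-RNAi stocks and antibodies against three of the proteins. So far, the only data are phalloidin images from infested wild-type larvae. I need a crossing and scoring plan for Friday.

The driver matters most. Lamellocytes appear within about two days, and RNAi does not remove protein already made, so I want strong expression that begins early. Both atilla-Gal4 and msnF9-Gal4 wait until differentiation. HmlΔ-Gal4 is off in these cells, while Hemese-Gal4 has incomplete coverage and also hits plasmatocytes. I will use Tep4-Gal4 (Bloomington 76750). I think of it as a prohemocyte line, but it works in lamellocytes too, where it exceeds atilla-Gal4.

Next come the controls. WAVE and Arp2/3 knockdowns deform only the plasmatocytes of these two cell types, so they cannot validate my screen. I will use frl RNAi, with Rac2 or Cdc42 as backup, and expect stellate cells. Luciferase RNAi will be my baseline.

1. I will cross the driver, carrying UAS-Lifeact-GFP, to at least two hairpins per gene, rear at 25°C and expose the larvae to wasps.
2. I will bleed infested third instars, rejecting prepupae because their lamellocytes are bigger and longer.
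3. Cells will spread for one hour on glass coated with 0.5 mg/ml concanavalin A, before fixation and staining with phalloidin and anti-Atilla.
4. I will measure area and circularity, 4π × area / perimeter². Dorsal ruffles get their own count, since they can increase without affecting the outline.
5. Our three antibodies should show signal largely lost from lamellocytes but retained in adjacent plasmatocytes. Atilla and GFP levels should match the baseline.

Depletion with this driver is established for Frl and WAVE, so my unstained negatives stay provisional. Its advantage rests on reporter brightness, and the benefit of starting early is an inference. I can compare drivers here using one nuclear reporter and background-normalized lamellocyte intensity. If a cross yields few lamellocytes, I may have harmed progenitors and will repeat it with a later driver. Any claim about immunity must wait for an encapsulation assay.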